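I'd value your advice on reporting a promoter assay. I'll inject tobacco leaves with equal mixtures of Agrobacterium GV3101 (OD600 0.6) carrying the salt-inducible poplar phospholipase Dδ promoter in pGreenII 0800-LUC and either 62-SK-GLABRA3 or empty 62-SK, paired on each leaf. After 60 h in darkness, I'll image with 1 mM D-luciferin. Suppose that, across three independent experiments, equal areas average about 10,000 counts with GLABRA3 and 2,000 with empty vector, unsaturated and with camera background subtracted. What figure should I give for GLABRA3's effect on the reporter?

Leaf infiltration assays work best when the host leaves the test promoter fairly quiet and the paired patches receive similar amounts of reporter. Your promoter is stress-responsive, so wounding, Agrobacterium, darkness or tobacco's own transcription factors could well switch it on. However, the empty-vector patch experiences all of these on the same leaf, and their contribution is already included in its 2,000 counts. To explain the result, they would have to act about five times more strongly on the GLABRA3 side in independent experiments, which is unlikely with matched strain, density and handling. You should keep that baseline as the denominator, since it is real reporter activity.

Firefly imaging also relies on comparable T-DNA delivery and luciferin access, because it does not read the vector's Renilla reference. Those vary between patches, but a consistent fivefold bias is implausible with equal mixtures and paired sites. Renilla normalisation in extracts could refine the estimate, but I would not expect it to erase the effect.

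You should report about a fivefold increase in luminescence over empty vector, from 10,000 divided by 2,000, which is equivalent to a 400% increase. Calculate the final value and its spread from the within-leaf ratios, summarised for each of the three experiments. Suitable wording would be: "Co-expression of GLABRA3 increased PLDδ promoter-driven firefly luminescence approximately fivefold relative to empty vector in tobacco leaves." That describes activation in this transient system, without claiming direct binding or the same magnitude in poplar.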